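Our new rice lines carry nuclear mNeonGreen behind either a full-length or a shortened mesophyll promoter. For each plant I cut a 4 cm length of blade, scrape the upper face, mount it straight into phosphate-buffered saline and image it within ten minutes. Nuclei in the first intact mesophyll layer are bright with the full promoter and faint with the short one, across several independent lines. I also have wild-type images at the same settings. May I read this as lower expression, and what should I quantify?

You can read it as lower reporter expression. Faint mNeonGreen would be suspect in rice blades that had been fixed and put through ClearSee, because it survives that treatment poorly, even with scraping or a night in fixative. Other reporters have their own needs during clearing. For mClover3, these are scraping and three hours of fixation with vacuum cycling, whereas 1.5 hours serves for tdTomato, mKOκ and mTurquoise2.

Your leaves go directly from the plant into buffer and are imaged alive. They meet neither fixative nor clearing solution, so that source of signal loss is absent, and you can keep both your reporter and your preparation.

Outline nuclei in undamaged cells at a consistent depth below the scraped face, and confirm that the brightest are not saturated. Measure their mean intensity and subtract the background from equivalent regions of wild type. Average the values for each plant and then for each line. Compare the two constructs with independent lines as the replicates, since insertion site and copy number affect expression, and state your conclusion for the mesophyll layer you imaged.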